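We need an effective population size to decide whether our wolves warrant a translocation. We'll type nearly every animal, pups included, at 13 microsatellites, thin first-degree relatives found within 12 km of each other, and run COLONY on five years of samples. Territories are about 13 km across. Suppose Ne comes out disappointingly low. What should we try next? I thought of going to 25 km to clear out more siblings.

That would stretch a correction well beyond the thing it corrects. A filter for clustered sampling is useful while it removes surplus members of one cluster. Once it spans several, it also changes which clusters are represented and how much data remains, so the estimate needn't move as intended.

Your clusters are packs with pups still at home, and 25 km reaches into the territories next door. Although fewer siblings should in theory mean a higher Ne, in almost completely sampled wolves, going from 10 to 25 km can lower it by 35-45%. The loss of settled breeders may be responsible, or the smaller sample with so few markers. Neither explanation has been tested, and the evidence is narrow, but you could end up arguing for a translocation from an artefact.

First find out whether the low figure is wrong at all. Keep 12 km, which suits your territories, and compare the estimate with the number of packs, a rough guide to Ne in European wolves. If you have life histories, calculate Ne = (kN − 1)/(k − 1 + V/k), where N counts territorial adults, and k and V are the mean and variance of offspring that establish territories, over completed lives. Rerun at 10 and 15 km, report each estimate with its sample size, and favour the distance that tracks the demographic value.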